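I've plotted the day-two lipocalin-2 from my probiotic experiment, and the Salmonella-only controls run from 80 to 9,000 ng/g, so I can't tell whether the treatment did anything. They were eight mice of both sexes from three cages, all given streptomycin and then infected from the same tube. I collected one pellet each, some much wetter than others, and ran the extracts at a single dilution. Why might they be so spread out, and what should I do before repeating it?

My best bet is real variation in colitis between cages, inflated by sampling and the single dilution. Microbiota differences change how well streptomycin works, so a shared inoculum doesn't guarantee equal infection. A value of 80 ng/g is around the uninfected baseline, so that mouse may never have become inflamed.

Replot on a log scale, marking cage and sex, and compare with fecal CFU or histology if you have them. Low values clustered by cage suggest microbiota, though sex may be confounded with cage. An isolated mouse with low CFU suggests a failed gavage. Low lipocalin-2 despite an inflamed cecum points to measurement, because water adds weight to pellets and readings outside the standard curve are unreliable.

Before using more mice, rerun the extracts in duplicate at 1:10, 1:100, 1:1,000 and 1:10,000, accepting only in-range values that agree after correction. Include the treated group, as this may rescue the comparison.

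For the repeat, mix bedding for two weeks before treatment, balance sexes, and use several cages per group, housing probiotic mice separately. Collect two or three pellets at a fixed time at baseline and on days one and two, plate some, and dry a portion to correct for water. Size the study from your log-transformed variance, allowing for cage. If the spread persists, make blinded cecal histology your primary endpoint.

Streptomycin can also leave mice well colonized but barely inflamed, especially with SPI-2 mutants. If that fits your low controls and your strain is ampicillin resistant, pilot 20 mg ampicillin by gavage 24 hours before infection instead, checking that your probiotic survives it.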